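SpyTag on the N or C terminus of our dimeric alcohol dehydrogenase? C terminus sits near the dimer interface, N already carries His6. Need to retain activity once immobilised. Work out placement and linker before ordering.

Put it on the N terminus, in the order His6, SpyTag, linker, enzyme. SpyTag works internally, so the His6 can stay, and if your current construct is active, you already know that end tolerates an addition. A C-terminal tag would bring SpyCatcher up against the dimer interface.

I'd use a flexible glycine and serine linker of about ten residues between SpyTag and the enzyme, with two or three spacer residues after His6. Put any protease site before SpyTag so cleavage doesn't remove it. SpyTag003 with SpyCatcher003 is a good choice for fast capture at low concentrations.

Before ordering, check on a structure or AlphaFold dimer that both N termini are exposed and clear of the substrate and cofactor sites. If they look tucked in, order a 15 to 20 residue linker version too. Keep the C terminus as a last resort, with a similarly long linker.

Compare specific activity for the original enzyme, the tagged enzyme, its soluble SpyCatcher conjugate and the immobilised form, which will show where any loss occurs. Each dimer carries two tags and may attach twice, so if activity drops only on the support, lower the SpyCatcher density and enzyme loading first. If yours is a zinc ADH, avoid EDTA and remove imidazole promptly after purification.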